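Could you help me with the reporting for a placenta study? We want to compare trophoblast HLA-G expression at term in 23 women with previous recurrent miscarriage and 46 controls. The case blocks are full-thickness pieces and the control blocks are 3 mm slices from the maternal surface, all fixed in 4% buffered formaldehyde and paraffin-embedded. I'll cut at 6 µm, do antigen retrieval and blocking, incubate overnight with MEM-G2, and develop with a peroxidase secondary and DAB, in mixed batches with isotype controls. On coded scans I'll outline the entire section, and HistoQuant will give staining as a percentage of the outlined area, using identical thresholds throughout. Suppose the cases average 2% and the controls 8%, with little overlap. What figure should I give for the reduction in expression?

At term, HLA-G is mainly in extravillous trophoblast, concentrated in the basal plate at the maternal surface. Your control slices are enriched for that layer, whereas full-thickness case sections, roughly 20–25 mm deep, are mostly negative villous tissue. That could dilute the stained percentage roughly seven- to eightfold, enough to explain your fourfold difference with identical expression per cell. Coding and identical thresholds cannot correct this.

Re-outline just the basal plate in both groups, then measure HLA-G within extravillous trophoblast, identified by cytokeratin 7 on adjacent sections.

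Give no figure for reduced expression until then, because the apparent 75% reduction could come entirely from how the blocks were cut.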